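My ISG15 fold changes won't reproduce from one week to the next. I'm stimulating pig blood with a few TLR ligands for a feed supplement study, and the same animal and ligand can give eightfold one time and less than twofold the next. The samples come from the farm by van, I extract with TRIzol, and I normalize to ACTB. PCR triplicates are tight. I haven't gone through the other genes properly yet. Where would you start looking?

I'd start with the time and temperature between bleeding and stimulation. Hours in a van, especially a cold or hot one, can weaken TLR responses, and pDCs, which supply much of the interferon driving ISG15, are particularly fragile. Tight triplicates only show that the final PCR step is precise.

First, compare your existing raw Cts for ISG15 and ACTB, keeping unstimulated and stimulated samples separate. If stimulated ISG15 is weaker in bad weeks, suspect transport or the ligands. If unstimulated ISG15 is already high, your denominator has moved, and two cycles would turn eightfold into twofold. That is my second suspect, since infection, vaccination or handling can change a pig's baseline. If ACTB moves at equal RNA input, suspect normalization or extraction.

Then look at your other genes. MX1 or OAS1 tracking ISG15, if you have them, suggests a real interferon difference, while inflammatory genes failing too suggests generally unhappy cells. All pigs dropping together points to the shipment or run, and one ligand failing points to its stock, so use fresh single-use aliquots.

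The most useful experiment is to split blood from three or four pigs and stimulate it as soon as possible, after the usual journey, and after a further few hours, each with its own unstimulated control. Use heparin rather than EDTA, transport at about 18 to 22°C in an insulated box with a logger, and fix the incubation time, typically 4 to 6 hours. If delay matters and can't be standardized, stimulate at the farm in preloaded tubes with a portable incubator.

Also stabilize an aliquot at bleeding, which separates a high baseline in the pig from one acquired later. Add a column cleanup after TRIzol and check a fivefold cDNA dilution for inhibition, as heparin and heme can carry over. Validate two more references, such as RPL4 and PPIA. Finally, put every diet group in each shipment, so a bad van day can't pass for a supplement effect.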